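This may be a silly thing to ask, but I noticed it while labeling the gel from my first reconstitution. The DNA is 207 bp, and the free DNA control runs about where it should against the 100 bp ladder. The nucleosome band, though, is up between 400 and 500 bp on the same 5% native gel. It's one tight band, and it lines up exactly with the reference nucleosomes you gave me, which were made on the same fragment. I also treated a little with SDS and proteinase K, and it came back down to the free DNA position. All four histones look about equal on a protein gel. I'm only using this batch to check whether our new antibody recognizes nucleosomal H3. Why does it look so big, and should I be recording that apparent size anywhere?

Nothing is wrong, and that's a normal place for a 207 bp nucleosome to run. A native gel separates by charge and shape as well as size. The histone octamer adds about 110 kDa to roughly 135 kDa of DNA, neutralizes part of its negative charge and makes a bulky particle, so it moves more slowly than the naked fragment. One tight band matching the reference, balanced histones and the return to free DNA after digestion all say your reconstitution worked.

You don't need to report the apparent size, because the ladder only measures naked DNA and the comparison shifts with gel conditions. Label the band "nucleosome, 207 bp DNA" and save the image with the gel percentage, buffer and running conditions. A notebook line saying it ran with the reference, between the 400 and 500 bp markers, is handy for recognizing it next time.

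Go ahead with the antibody test, keeping the nucleosomes on ice or at 4 °C. An SDS western takes them apart, so it won't tell you about nucleosomal H3. Instead, incubate them with a few antibody concentrations for about 30 minutes and look for a further shift on the same kind of native gel, with an unrelated IgG and antibody plus free DNA as controls.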